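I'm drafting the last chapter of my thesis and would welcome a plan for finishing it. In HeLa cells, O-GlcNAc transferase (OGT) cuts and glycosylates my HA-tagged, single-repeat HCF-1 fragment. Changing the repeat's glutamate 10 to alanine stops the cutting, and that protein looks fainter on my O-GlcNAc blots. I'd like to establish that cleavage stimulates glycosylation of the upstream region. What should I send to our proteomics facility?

Hold off on that conclusion until you have blocked cleavage another way. Your alanine mutant still docks OGT, and removing the glutamate makes the cofactor-loaded enzyme bind more tightly. OGT is probably sequestered on a repeat it cannot cut, which would give a faint blot even if cleavage contributed nothing.

1. Design two new constructs, as these will decide the question. In the main one, keep glutamate 10 and disable docking by converting repeat threonines 17, 19, 21 and 22 to alanine. In the other, remove the repeat altogether. The upstream region can still recruit OGT for itself.

2. Before cloning, ask the facility whether that region yields usable tryptic peptides. If you must introduce lysines, use the same ones throughout and show that cleavage and total glycosylation are unaffected.

3. Check that both new proteins stay uncut. Compare their OGT binding with that of wild type and your existing mutant, which now serves to test trapping. Include UDP-GlcNAc, because omitting it or substituting UDP hides the tighter binding.

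4. Submit five samples per replicate for LC-MS/MS: wild-type precursor, wild-type product, docking mutant, deletion and glutamate mutant.

5. Pick an upstream peptide seen in all five. Add up the signals of its unmodified and glycosylated forms, then divide each glycoform's signal by that total.

6. Compare the profiles. Expect the first four to look alike and only the glutamate mutant to be low, which would mean that cleavage has little effect and the faint blot is a mutation artifact. If both new constructs also change, lost cleavage and lost recruitment both remain possible.

That expectation rests on sparse work with overexpressed fragments, so measure the decrease against your own replicate variation. In the thesis, describe cellular trapping as an inference, since a binding assay in vitro cannot prove it.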